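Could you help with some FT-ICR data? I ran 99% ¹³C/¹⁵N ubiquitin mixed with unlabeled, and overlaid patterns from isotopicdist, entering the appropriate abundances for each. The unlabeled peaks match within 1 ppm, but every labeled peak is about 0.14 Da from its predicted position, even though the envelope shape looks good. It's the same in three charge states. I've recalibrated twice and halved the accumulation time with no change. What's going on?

My best bet is the simulation. Near full enrichment, isotopicdist with only the abundances changed can misplace peaks by this much. The unlabeled peaks in the same spectrum clear your calibration, and space charge is unlikely if halving the accumulation changed nothing.

The exact cause is uncertain, but its Fourier window, point count and monoisotopic reference are designed for natural abundance, and your labeled envelope sits 480 Da higher.

The quickest test bypasses the simulator. For unmodified human or bovine ubiquitin, with 378 carbons and 105 nitrogens, the fully labeled neutral mass is 8559.617 + 483.957 = 9043.574 Da. At 99%, the tallest peaks lie four or five steps below that, spaced by about 1.002 Da, so look near 9039.57 and 9038.56. If your data agree, the measurement is fine.

Then regenerate the pattern with custom abundances in a direct centroid calculator such as emass, or in IsoSpec or enviPat. At 100% it should reproduce the fully labeled mass well within 1 ppm, and at 99% its mean mass should equal the sum of the abundance-weighted atomic masses.

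If you need to keep the MATLAB code, check these, then apply the same two tests:

- Inspect the isotope table or wrapper where you entered the abundances. It should use 13.00335484 for ¹³C and 15.00010890 for ¹⁵N, since three-decimal masses produce almost the same error.
- Check whether your code builds the mass axis from a fixed isotope spacing, or shifts it onto a reference mass. Either can work for natural abundance and fail for labeled protein.
- Raise FFTResolution tenfold and see whether the peaks move, but don't assume a finer grid or wider window makes them accurate.

If the hand calculation also misses, confirm 0.14 Da is the neutral mass difference, then check the labeled construct's formula and adducts, allowing for a match to the wrong isotope peak.

Don't apply a fixed correction, since the error may differ between molecules. Don't tune enrichment to close the gap either, because that changes peak heights while barely moving their positions.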